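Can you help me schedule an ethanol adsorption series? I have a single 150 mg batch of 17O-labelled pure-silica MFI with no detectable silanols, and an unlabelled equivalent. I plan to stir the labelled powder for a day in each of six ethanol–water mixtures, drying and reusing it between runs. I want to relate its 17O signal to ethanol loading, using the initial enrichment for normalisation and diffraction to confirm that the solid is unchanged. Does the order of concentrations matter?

The repeated soaking matters more. Even silanol-free MFI exchanges framework oxygen with room-temperature water, so expect label loss, of uncertain size, that diffraction will miss and you could mistake for an ethanol effect.

Try measuring adsorption on the unlabelled solid while the labelled batch stays dry. Before wetting that batch, split a small portion, run half through your procedure, dry both halves identically and compare 17O intensity per unit mass. Any decline exceeding scatter means lost label. After every soak, remeasure the dried powder's enrichment and normalise to that.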